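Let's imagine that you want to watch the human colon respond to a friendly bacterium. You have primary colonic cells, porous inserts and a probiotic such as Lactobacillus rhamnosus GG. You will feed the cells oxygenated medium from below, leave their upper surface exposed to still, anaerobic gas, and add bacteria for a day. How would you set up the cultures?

The usual choice is Matrigel on 0.4 µm polyester, approved because the sheet looks healthy in air, and that approval comes too early. Make the gas anaerobic and damaged patches appear. Add this probiotic for a day and most cells die or fall off.

Instead, chemically anchor a thin collagen I gel to 8 µm polyester, dry it into a film, and put your Matrigel on top. Now the sheet holds for a day, or for two with washout and reinoculation, at the price of extra cell death. Build on that support, and schedule your measurements within that window.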